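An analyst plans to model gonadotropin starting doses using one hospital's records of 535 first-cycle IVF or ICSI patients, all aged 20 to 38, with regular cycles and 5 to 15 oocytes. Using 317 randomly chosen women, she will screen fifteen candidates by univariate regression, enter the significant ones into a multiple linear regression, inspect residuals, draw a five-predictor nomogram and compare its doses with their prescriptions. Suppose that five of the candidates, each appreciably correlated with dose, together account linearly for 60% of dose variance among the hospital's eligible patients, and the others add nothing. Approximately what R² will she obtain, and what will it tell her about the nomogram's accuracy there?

The obvious expectation is an R² near 0.60, since a random sample of 317 should readily identify five predictors that each correlate appreciably with dose.

What could undo this is that she selects, fits and checks the model in the same women, which flatters its performance. However, she has about 63 women per true predictor, so fitting inflates R² by only roughly 5 × 0.40/316, or 0.006. Screening might admit an uninformative variable or two, each adding a few thousandths at most. Performance in new patients would be roughly 0.01 to 0.02 below her figure, which is less than the sampling standard error of about 0.035.

The obvious reading therefore holds. She should obtain an R² of about 0.60, probably between 0.54 and 0.67, and it will fairly describe how well the nomogram reproduces prescribed starting doses in similar patients at that hospital. Its prediction errors will have a standard deviation about 63% of that of the doses themselves.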